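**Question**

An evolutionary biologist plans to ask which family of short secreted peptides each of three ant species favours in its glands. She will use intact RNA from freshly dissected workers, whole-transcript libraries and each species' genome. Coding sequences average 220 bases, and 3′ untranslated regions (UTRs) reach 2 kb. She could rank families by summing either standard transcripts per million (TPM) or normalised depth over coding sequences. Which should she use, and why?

**Model answer**

Degradation during collection is the obvious worry, but her RNA will be intact.

More important is that one option treats a composite measurement as though it had a single source. Anything else entering such a measurement is credited to the target. In DNA-binding gels, for example, all the DNA freed by a small molecule may be scored as lost binding, even when it was really rescued from nonspecific clumps with the protein.

Here, UTR reads would be credited as peptide-coding RNA. Some ant genes have very deep UTR coverage and shallow coding coverage, an imbalance that remains unexplained. Just one or two can inflate a family, so she might report an evolutionary shift towards peptides that the species barely makes.

She should use coding depth, because whole-transcript TPM cannot separate these contributions. In each species, she should verify coding boundaries, assign multimapping reads fractionally, and divide aligned coding bases by coding length. Each depth is then divided by the total for all coding genes and multiplied by one million, before summing families. Since this measures only RNA, mass spectrometry would be useful confirmation. She should also inspect the main genes in every leading family, checking that their reads cover the mature peptide.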